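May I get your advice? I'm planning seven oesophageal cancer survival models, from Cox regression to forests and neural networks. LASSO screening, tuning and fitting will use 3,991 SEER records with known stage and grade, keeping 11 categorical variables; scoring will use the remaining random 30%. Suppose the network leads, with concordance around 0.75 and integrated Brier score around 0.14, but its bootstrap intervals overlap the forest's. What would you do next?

My first thought is whether the flexible models could look good by fitting noise. Eleven categorical variables give roughly 30 to 40 indicator columns, against perhaps 2,500 to 3,000 deaths in 3,991 records. That is ample for Cox regression, though a network could still memorise rare combinations. However, screening, tuning and fitting all stay within the training records, so memorising would lower the test score. Picking the best of seven adds a little optimism, probably under 0.01, which leaves 0.75 credible for similar SEER patients.

Next I compare the likely lead with the precision available. About 1,700 test patients should give a concordance interval of roughly ±0.015. With a few coarse predictors dominated by stage, I expect the information to run out before model capacity does, leaving the best models within about 0.01 of each other. Overlap is therefore unsurprising. It doesn't establish a tie, though, because both models score the same patients and their errors move together. Their difference might be measurable to roughly ±0.005 to 0.01.

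I would next freeze the models and bootstrap the paired differences in concordance and integrated Brier score, comparing network, forest and Cox on identical resamples and the same time horizon. I would also check calibration at one, three and five years, and compare 0.14 with a Kaplan–Meier baseline. I expect the network and forest to be practically comparable. Unless a useful gap emerges, I would report that and take the simplest well-calibrated model among the leaders to an external cohort.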